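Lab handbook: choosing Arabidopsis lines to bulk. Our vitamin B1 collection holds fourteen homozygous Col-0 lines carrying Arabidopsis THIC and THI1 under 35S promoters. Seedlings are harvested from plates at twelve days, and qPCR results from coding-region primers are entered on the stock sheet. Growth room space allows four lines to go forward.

1. Keep lines with wild-type transcript totals, because their free thiamin may still be up more than tenfold. The native copies apparently turn down, even THI1, which lacks THIC's riboswitch.
2. Amplify a transcribed, construct-only region of each transgene, because coding primers count both sources. Wild type must give no signal.
3. Quantify free thiamin, its monophosphate and its pyrophosphate individually by LC–MS/MS, because abundant pyrophosphate obscures thiamin gains.
4. Choose lines from steps 2 and 3.
5. Assay native-only untranslated regions before claiming repression, because that explanation is only inferred.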